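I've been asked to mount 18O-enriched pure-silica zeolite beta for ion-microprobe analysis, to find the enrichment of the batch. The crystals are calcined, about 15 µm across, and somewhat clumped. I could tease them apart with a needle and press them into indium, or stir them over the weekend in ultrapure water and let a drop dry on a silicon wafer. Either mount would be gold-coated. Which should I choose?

One of these preparations surrounds the thing I'm measuring with a huge excess of the same element at a different isotope ratio. That is harmless only if no atoms cross between them. A solid that repels a liquid can still admit traces of it, and bonds that repeatedly break and heal will pass atoms outwards while preserving the structure.

The ultrapure water would be that excess, and beta's Si–O–Si bridges would be the bonds. Any exchange would make my 18O reading too low, and I would tell the people who made the batch that their labelling had underperformed. Intact crystals under the microscope wouldn't warn me.

Other hydrophobic pure-silica zeolites begin exchanging oxygen with liquid water within hours, even without detectable silanols, and a week of stirring can replace roughly 10–50%. I have no figure for beta, so this is a suspicion, and I can't scale those numbers down to a weekend. I'll take the needle and indium, and keep the stock dry. If the clumps defeat me, I'll give a small portion the full weekend's stirring and drying, then measure it beside dry-mounted crystals in one session. A lower 18O fraction in the wetted portion would rule out that route.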